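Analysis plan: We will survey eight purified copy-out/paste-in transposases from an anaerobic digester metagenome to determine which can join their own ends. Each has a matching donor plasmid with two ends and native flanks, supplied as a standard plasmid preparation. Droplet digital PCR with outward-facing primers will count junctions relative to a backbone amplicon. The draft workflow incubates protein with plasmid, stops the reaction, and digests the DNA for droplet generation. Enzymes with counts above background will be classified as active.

A quick reading of those counts could label working enzymes inactive. The drafted digest comes after the reaction, so every protein would encounter supercoiled donor, which can suppress end joining. Droplets cannot count junctions that were never made, and good integration into supercoiled targets would not rule out this problem.

We will therefore base the primary classification on donor cut once in the backbone before protein is added, with ends and flanks preserved. Equal amounts of supercoiled and relaxed circular donor will serve as comparisons and will be cut after stopping. Reactions will use submicromolar protein and several incubation times. One-ended linear donors and protein-free reactions will define background.

For each enzyme and topology, we will report junction copies divided by backbone copies. Positive calls will require sequenced junctions with flank-derived spacers. Negative enzymes will be checked for integration of precleaved ends into supercoiled target.

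Support for a linear preference is qualitative and comes from one enzyme, so we will assume no effect size. The relaxed circle will distinguish loss of supercoiling from a need for free DNA ends.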